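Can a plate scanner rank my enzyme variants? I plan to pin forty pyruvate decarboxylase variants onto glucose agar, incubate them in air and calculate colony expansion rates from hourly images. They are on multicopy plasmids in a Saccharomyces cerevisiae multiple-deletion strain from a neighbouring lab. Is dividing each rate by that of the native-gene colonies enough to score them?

That ratio can mislead, however good the images are. With plasmid-borne pyruvate decarboxylases, an inherited yeast deletion host can restrict growth so much that a roughly 30-fold activity range gives nearly one rate. The native gene is held back too, so weak variants score close to 1. This is established in one host growing aerobically on glucose, and because your scanner also reads growth, you should test yours.

Pin a pilot plate of your assay agar with four strains: the wild-type parent, and the deletion host carrying empty vector, the native gene or a known weak but functional enzyme. Replicate them and randomise their positions.

Go ahead if native rescue plainly outpaces the weak enzyme and reaches most of the parent's rate, for which about 70% can be enough. With partial separation, back up the ranking with enzyme assays. If the two rescues expand alike, rank by activity in cell extracts.

If you must have a colony screen and native rescue is far behind the parent, recreate the deletions with Cas9 in a healthy strain and repeat the pilot before pinning all forty.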